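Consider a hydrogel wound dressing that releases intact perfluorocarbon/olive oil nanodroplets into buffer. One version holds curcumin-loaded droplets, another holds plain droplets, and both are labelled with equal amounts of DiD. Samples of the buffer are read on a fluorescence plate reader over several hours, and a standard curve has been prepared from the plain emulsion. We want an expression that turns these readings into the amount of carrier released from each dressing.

Each reading is F = blank + bC, where C is droplet concentration and b is brightness. At equal C, matched emulsions give R = (loaded − blank)/(plain − blank) = b(loaded)/b(plain). The plain standard curve therefore reports RC for loaded droplets, so divide its answer by R.

Distant spectra do not guarantee R = 1 when molecules share droplets. With curcumin, expect R below 1 for DiD, understating release, but near 1 for its homologue DiR. These expectations rest on sparse evidence, so measure both across independent batches and prefer the dye giving 1.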